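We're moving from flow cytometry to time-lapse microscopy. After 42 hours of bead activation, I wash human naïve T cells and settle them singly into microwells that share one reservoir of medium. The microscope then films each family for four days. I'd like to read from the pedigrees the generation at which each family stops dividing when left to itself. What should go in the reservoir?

Fill it with complete medium containing anti-IL-2 (MQ1-17H12, 5 µg/mL), basiliximab (1 µg/mL) and also 31.6 U/mL IL-2. The antibodies curb signaling from secreted IL-2, but used alone they let families die before you can tell that they have stopped dividing. The supplement outstrips their neutralizing capacity, yet during CD25 blockade it sustains cells without keeping them cycling. Microwells need their own check of this single-laboratory recipe, so film an antibodies-only chamber too. Supplemented families should live longer while dividing equally over the period you can compare. If they divide more, use less IL-2.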